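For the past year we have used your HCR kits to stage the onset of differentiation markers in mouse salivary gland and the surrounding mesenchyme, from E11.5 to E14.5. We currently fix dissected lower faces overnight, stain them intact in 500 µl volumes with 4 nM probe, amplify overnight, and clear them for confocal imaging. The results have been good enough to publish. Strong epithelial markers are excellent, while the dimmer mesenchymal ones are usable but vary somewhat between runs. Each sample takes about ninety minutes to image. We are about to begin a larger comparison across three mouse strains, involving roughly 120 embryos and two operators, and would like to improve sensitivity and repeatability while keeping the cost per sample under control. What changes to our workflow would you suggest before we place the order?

I would keep whole mounts for strong markers and anatomy, but call onset of dim mesenchymal genes on fresh-frozen sections. Intact fixed jaws can miss faint early expression, making onset look late even with extra probe and bright epithelium. Freeze unfixed in OCT, cut serial 12 to 20 µm sections, and fix 15 minutes in cold 4% paraformaldehyde.

1. Increase probe pairs for dim genes to 30 or more where transcript length allows, and test 10 to 20 nM probe. Leave strong markers at 4 nM.
2. Put the dimmest target in 647, the next in 546, and bright epithelial markers in 488, where autofluorescence is highest.
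3. For whole mounts, bisect the jaws or trim to the gland and its mesenchyme. This improves penetration and should allow 200 to 250 µl volumes, offsetting the extra probe. Keep hairpin concentration unchanged.
4. Standardize fixation, for example 16 hours in fresh 4% paraformaldehyde at 4°C for whole mounts, along with permeabilization, amplification and clearing times.
5. Balance strains and stages across runs and operators, including a shared reference specimen and a no-probe control each time. Record morphological stage, since strains develop at different rates.
6. Image a defined region at fixed settings. Your current approach would take 180 microscope hours, so the savings could be substantial.

Before ordering, have both operators compare the current and revised protocols on opposite halves of about six jaws, judging signal over background. Your markers may not all be affected, so include sections at the last stage that looked negative. If deep signal remains weak in E14.5 whole mounts, use 100 to 200 µm vibratome sections. Then order single reagent lots with about 20% spare.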